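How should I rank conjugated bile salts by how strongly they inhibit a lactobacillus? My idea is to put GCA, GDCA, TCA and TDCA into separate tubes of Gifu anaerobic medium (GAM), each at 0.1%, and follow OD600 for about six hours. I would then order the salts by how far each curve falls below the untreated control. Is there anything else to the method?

A quick ranking could credit GDCA with an effect on the cells that really belongs to the broth. At 0.1%, it can gradually turn GAM solid. The support for this is anecdotal and the cause is unknown, but a few tubes will show whether it affects you.

Set up 0, 0.05% and 0.1% GDCA, and the other salts at 0.1%, each with and without your normal inoculum. Incubate under assay conditions, tilting hourly for six hours and checking for precipitate, which contributes to OD600. If only inoculated tubes thicken, repeat this for every strain.

For curves, the starting recipe is 0.05% GDCA and 0.1% for the rest, which works with Lactobacillus paragasseri JCM 5343. Print the doses with the results, since GDCA could look milder simply because there is half as much.

Your ranking needs matched doses, so keep 0.1% throughout if it remains fluid. If it thickens, give up the time course for the ranking. Use MRS agar with each salt at 0.1%, 0.25%, 0.5% and 0.75%, incubate anaerobically at 37°C for five days, confirm growth on a salt-free plate, and compare the lowest concentrations that prevent growth.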